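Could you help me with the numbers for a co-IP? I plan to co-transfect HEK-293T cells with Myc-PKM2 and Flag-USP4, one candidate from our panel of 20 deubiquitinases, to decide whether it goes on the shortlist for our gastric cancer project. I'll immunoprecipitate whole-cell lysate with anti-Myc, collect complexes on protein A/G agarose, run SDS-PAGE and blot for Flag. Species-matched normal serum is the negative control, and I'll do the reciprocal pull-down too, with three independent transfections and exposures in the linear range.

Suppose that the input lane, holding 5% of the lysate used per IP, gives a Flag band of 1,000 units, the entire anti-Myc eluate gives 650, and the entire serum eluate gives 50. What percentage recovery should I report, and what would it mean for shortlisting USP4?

I first need the input and eluates on the same scale. If 5% of the lysate gives 1,000 units, each IP started with 20,000 units of Flag-USP4. The anti-Myc eluate holds 650, or 3.25%, and the serum eluate holds 50, or 0.25%. Subtracting leaves 600 units, which is 3.0% of the starting material.

I do wonder whether two overexpressed, tagged proteins could associate when their endogenous versions would not. High concentrations favour weak binding, and neither serum nor the reciprocal pull-down would expose that. It would matter greatly if I were claiming an endogenous complex in gastric cancer cells. Here, though, I am only choosing which of 20 enzymes deserve follow-up. To undermine that choice, overexpression would have to make nearly the whole panel bind similarly, and nothing given suggests that. An occasional false positive is an acceptable cost at this stage.

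Could the signal simply be USP4 sticking to beads or antibody? Background would need to be about 13 times what the serum lane shows to explain the band. Direct recognition by anti-Myc is conceivable, but it is unlikely, and the reciprocal pull-down addresses it. Nor does 3% strike me as too little, since bait capture is incomplete, complexes dissociate during washing, and only some USP4 will be bound at any moment.

I would report 3.0% background-corrected recovery of input Flag-USP4 (3.25% before subtraction), with 13-fold enrichment over the serum control, calculating this for each transfection. Provided it repeats and the reciprocal pull-down agrees, I would shortlist USP4 as associating with PKM2 when co-expressed in HEK-293T cells. Endogenous co-IP in gastric cancer cells and tests of PKM2 deubiquitination belong to the next stage.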